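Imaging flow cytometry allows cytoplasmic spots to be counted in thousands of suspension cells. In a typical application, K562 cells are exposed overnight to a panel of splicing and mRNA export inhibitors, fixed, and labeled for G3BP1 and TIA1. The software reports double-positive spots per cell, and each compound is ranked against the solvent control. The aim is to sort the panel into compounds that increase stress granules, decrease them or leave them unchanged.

Spot counts in resting cells are already close to zero, so a strong suppressor scores the same as an inactive compound. This matters because splicing inhibition suppresses canonical stress granules, probably by depleting cytoplasmic mRNA.

Split every culture, including the solvent control, and give half 0.25 mM arsenite for the final 30 minutes. Rank compounds by spot area and percentage of positive cells relative to the stressed control, sampling several exposure times. Confirm hits with an unrelated inhibitor, a knockdown and thapsigargin stress.

High counts without arsenite need separate scrutiny, because the software also counts other G3BP1 and TIA1 assemblies. Those induced by madrasin lack eIF3b, eIF4B and RPS6, and resist cycloheximide and ISRIB. Check each marker by confocal line profiles, apply cycloheximide (100 μg/ml, 30 min), pretreat separately with ISRIB (5 μM, 3 h), and measure the ratio of phosphorylated to total eIF2α. Judge the results together against arsenite granules, using the label "stress-like granules" meanwhile.

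Few cell lines have been examined, so establish doses and timing in a pilot run.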